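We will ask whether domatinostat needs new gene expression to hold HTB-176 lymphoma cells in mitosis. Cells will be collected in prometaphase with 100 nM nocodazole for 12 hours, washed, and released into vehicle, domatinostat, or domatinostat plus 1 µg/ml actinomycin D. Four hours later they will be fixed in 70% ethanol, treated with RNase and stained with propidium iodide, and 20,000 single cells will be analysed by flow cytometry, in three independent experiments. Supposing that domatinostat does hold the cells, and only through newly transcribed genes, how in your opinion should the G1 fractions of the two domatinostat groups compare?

The comparison depends on whether cells can finish division without making RNA. If actinomycin D itself kept them in mitosis, both domatinostat groups would stay at 4N and you would wrongly conclude that transcription was dispensable. To hide a rescue, though, it would have to stall most cells for the full four hours. Prometaphase cells have already shut down most transcription, and spindle assembly, cyclin B destruction and cytokinesis run on proteins they already hold. Intercalation or loss of centromeric transcription could delay some cells or cause chromosome bridges, but division usually follows nocodazole washout within roughly one to two hours. I would expect that to trim the rescue without erasing it.

The other concern is whether actinomycin D acts soon enough, since transcripts made before it takes effect could establish the hold. At 1 µg/ml it suppresses most transcription within minutes to tens of minutes, whereas domatinostat must alter chromatin, induce RNA and have it translated. With both added together, little should escape. The low transcriptional activity of mitotic cells does make your supposed mechanism a demanding one, but that bears on whether it is true, and does not alter what it predicts.

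On your supposition, the G1 fraction should be clearly higher with domatinostat plus actinomycin D than with domatinostat alone. Cells given domatinostat alone should remain largely 4N, while those given both should divide and return to 2N, approaching the vehicle value though perhaps falling somewhat short. An actinomycin D-only release would measure that shortfall and would be particularly useful for interpreting a failure to rescue.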